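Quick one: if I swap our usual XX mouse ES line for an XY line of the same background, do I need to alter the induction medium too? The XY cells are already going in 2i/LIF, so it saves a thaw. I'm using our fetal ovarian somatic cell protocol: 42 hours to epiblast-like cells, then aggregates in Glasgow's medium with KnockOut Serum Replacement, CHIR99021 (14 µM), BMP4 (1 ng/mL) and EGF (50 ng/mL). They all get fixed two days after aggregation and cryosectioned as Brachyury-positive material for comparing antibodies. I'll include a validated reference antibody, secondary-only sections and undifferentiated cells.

What has to reach your slides is Brachyury protein in a reasonable number of cells, so the question is where an XY line could lose it along the way. Starting from 2i/LIF, both XX and XY cells become epiblast-like in about two days. XX cells, with two active X chromosomes, tend to leave the naive state somewhat more slowly, so your XY cells may run a little ahead. At 42 hours they should still be well within the period when they respond to mesoderm-inducing signals.

Next they meet 14 µM CHIR99021, a strong Wnt stimulus, with a little BMP4. Brachyury is a direct Wnt target, and that response needs neither a second X nor the absence of a Y. The cells could take other routes, but strong Wnt activation works against neural differentiation, and your low BMP4 dose gives little reason to expect much germ cell diversion. Lines do differ in their best CHIR dose, though the shared background limits that concern, and you don't need an optimal yield.

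The protocol's ovarian destination might seem the real obstacle. However, Sry acts much later, once gonadal supporting cells are forming, and you will have fixed everything at a primitive streak or early mesoderm stage. Brachyury is transient, so a faster line could be slightly past its peak, but two days into continued CHIR exposure it is unlikely to have disappeared. A mixture of positive and negative cells would still serve well for comparing antibodies on neighbouring sections.

Finally, fixation and sectioning could mask an epitope, but that is independent of the line's sex. Your reference antibody will show whether detectable Brachyury is present, the secondary-only sections will show detection background, and the undifferentiated cells provide a low-expression comparison. A separate pilot would only tell you what this run already will.

Use the XY cells you have growing, and keep the induction medium and timing as they are.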